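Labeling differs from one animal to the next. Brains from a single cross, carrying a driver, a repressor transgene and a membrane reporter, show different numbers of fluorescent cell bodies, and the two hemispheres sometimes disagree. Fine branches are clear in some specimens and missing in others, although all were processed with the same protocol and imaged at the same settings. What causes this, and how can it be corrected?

My best bet is incomplete repression. When GAL80 only just balances GAL4, small differences in level or timing push individual cells above or below detection. Disagreement between hemispheres points to this kind of cell-level variability, since both sides share a genotype and rearing history. Weakly labeled cells lose their fine branches first, so one cause could explain both symptoms.

The quickest test is to process driver plus reporter alongside the full genotype, about ten brains each, with sex and age matched. Compare them by cell type, using position and a marker, because GAL80 can silence one group yet fail in another that also expresses the gene whose promoter drives it. Until you see that a type is silenced, it could be the source of any fibers you trace. If only the repressor group varies, use a stronger or second copy of GAL80, or one that comes on earlier. If it is temperature-sensitive GAL80, rear at 18°C and give every animal the same induction, such as three days at 29 to 30°C.

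If both groups vary, suspect a weak or variegating driver or reporter. Try a strong reporter at a reliable landing site, such as 10XUAS-myr::GFP in attP2, and amplify with anti-GFP. A stronger reporter can also reveal more leak, so recheck the repression. Keep cultures uncrowded at a steady 25°C and dissect at three to five days old.

If the brains fall into distinct classes, check for segregating balancers, nonvirgin mothers or an X-linked transgene. These explain differences between animals, though not between hemispheres.

Where cell bodies are bright but branches are missing, look at the preparation. Fading with depth suggests poor antibody penetration or optics, while beaded fibers suggest damage or delayed fixation. Fix within about 15 minutes of dissection, using fresh 4% formaldehyde for 20 to 30 minutes, give each antibody two days at 4°C in 0.3 to 0.5% Triton, and mount with spacers. An nc82 counterstain helps, because it will usually be poor in the same places. Check too that missing cell bodies haven't simply been torn off the surface.

If the variation persists, switch to a split-GAL4 line, or score identified cells individually. Some neuron types really do vary in number.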